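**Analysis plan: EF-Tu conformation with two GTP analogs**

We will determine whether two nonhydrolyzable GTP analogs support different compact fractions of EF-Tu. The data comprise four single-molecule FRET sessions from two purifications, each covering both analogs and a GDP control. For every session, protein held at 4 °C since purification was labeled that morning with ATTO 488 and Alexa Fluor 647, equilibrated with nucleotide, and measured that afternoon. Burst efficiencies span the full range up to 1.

A hasty analysis that discarded everything above E = 0.9 as damaged protein would undercount the compact state. With a Förster radius of 53 Å, dyes 41 Å apart give E = 1/[1 + (41/53)⁶], or about 0.82, and photon noise carries some real bursts past 0.9.

Concern about that range arises when labeled EF-Tu has been frozen and thawed. Even flash-freezing in 25% glycerol can unpredictably introduce a population at 0.9–1, so each thawed aliquot needs comparison with fresh material. All our samples were labeled and measured on the same day, and none was frozen. The standard analysis therefore applies.

1. We will select doubly labeled molecules and apply the usual background, crosstalk and detection corrections.
2. We will fit open and compact populations over the entire efficiency range.
3. We will divide the compact area by the total area for each condition and confirm that the GDP controls are mostly open.
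4. We will calculate the difference between analogs within each session, then report its mean and spread and whether both purifications agree.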